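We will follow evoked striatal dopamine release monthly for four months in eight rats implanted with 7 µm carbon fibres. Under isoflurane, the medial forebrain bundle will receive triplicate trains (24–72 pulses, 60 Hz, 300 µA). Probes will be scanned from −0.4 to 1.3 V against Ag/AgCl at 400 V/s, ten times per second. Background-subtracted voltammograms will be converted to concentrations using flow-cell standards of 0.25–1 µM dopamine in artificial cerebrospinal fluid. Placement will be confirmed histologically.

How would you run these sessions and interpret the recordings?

Your waveform and trains should give a clear dopamine signal, so I would concentrate on identifying it and keeping the months comparable.

Stimulation also shifts local pH, producing currents that overlap dopamine's oxidation potential. To mislead you, these would have to rival the dopamine current during the few seconds around the train. Your trains last only 0.4 to 1.2 seconds, and striatal dopamine should rise promptly and clear within seconds, while pH changes generally develop later and last longer. The full voltammogram also distinguishes them, with dopamine oxidising near +0.6 V and its quinone reducing near −0.2 V. I would expect pH mainly to affect the tail, where principal component regression with dopamine and pH templates can separate it.

Measurement drift matters more over four months. An implanted Ag/AgCl reference can shift by roughly 0.1 to 0.2 V, and fouling or encapsulation can reduce the response. Use a freshly chloridised reference each session if possible, or check peak positions and correct the offset. Track background current and noise too. These effects could change amplitudes appreciably, but need not prevent identification of dopamine.

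At each session, hold isoflurane level and body temperature constant, and cycle the electrode until its background settles, allowing roughly 30 minutes. Keep the pulse width and train order fixed, leave about five minutes between trains, and subtract a background taken just before each. Calibrate with the same waveform, add pH standards, and extend the dopamine range if responses exceed 1 µM. Do any final calibration before making a marking lesion through the fibre.

I would read stimulus-locked signals with the expected voltammogram, growing with pulse number, as evoked dopamine overflow, reflecting release and uptake together. Report concentrations as estimates from flow-cell calibration. Persistent responses would demonstrate four-month recording, while a gradual decline alone would not establish reduced release.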